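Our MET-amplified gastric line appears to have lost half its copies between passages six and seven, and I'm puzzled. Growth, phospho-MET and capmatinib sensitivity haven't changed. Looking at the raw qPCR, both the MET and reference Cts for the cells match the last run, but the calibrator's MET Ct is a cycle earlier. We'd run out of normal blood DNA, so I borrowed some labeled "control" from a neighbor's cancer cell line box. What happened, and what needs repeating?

The borrowed calibrator is almost certainly responsible, and your line hasn't lost copies. That "control" is probably cancer cell DNA with extra MET. If its reference Ct is unchanged, a MET Ct one cycle earlier means twice the MET per reference copy, which halves your calculated result. Simply loading more DNA would shift both Cts and cancel out.

Only the qPCR needs repeating:

1. Ask your neighbor what the tube contains, since "control" may just mean untreated or parental cells.

2. Get verified normal diploid DNA, either from blood as before or as commercial human genomic DNA.

3. Run your existing passage six and seven DNA, the new calibrator and the borrowed DNA on one plate. Use triplicates at equal input, typically 10 to 20 ng, and include a no-template control.

The two passages should agree, and the borrowed DNA should read about four MET copies when the normal is set to two. If it reads two, suspect a pipetting error in the last run's calibrator wells.

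Meanwhile, keep using the cells. Their unchanged difference between MET and reference Cts already indicates stable amplification, so the growth, phospho-MET and capmatinib results stand. Recheck anything else calculated against the borrowed tube, and aliquot enough of the new calibrator to last the project.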